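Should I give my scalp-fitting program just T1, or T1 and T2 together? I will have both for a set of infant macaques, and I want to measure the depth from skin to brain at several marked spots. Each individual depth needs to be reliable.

Start with T1. In human neonates, adding T2 can create local scalp errors against T1 tracings that averages conceal, and automatic T1 thresholding can give smaller worst errors than either fit. Your macaques and software may behave differently, so check.

Pick the T1 cutoff maximising w0 × w1 × (m0 − m1)², using the voxel shares (w) and mean intensities (m) on either side. Run all three methods on three or four aligned scans, tracing both contrasts where outlines differ by over 1 mm. Choose the best locally, accepting T2 only if both tracings support it.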